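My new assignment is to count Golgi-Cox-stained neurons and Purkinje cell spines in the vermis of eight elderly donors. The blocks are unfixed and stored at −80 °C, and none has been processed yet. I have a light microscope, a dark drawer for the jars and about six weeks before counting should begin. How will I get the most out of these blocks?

The drawer won't do. A month at room temperature would hide roughly three of every four neurons I could see by staining near 0 °C, and a few long dendrites might convince me all was well. Heating to 37 °C would leave me almost no spines. Autolysis is one possible reason, but I don't need the mechanism to choose. Somewhat shorter visible dendrites are a fair price for many more cells and spines. All eight donors' slabs will spend 30 days in jars surrounded by ice water, shielded from light.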